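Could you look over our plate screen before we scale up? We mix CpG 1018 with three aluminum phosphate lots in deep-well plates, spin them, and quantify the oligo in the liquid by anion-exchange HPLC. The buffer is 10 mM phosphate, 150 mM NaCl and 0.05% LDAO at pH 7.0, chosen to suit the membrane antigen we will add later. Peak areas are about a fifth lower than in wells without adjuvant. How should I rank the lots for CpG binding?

Hold the ranking until you know that CpG stays dissolved in this buffer. LDAO at 0.05% can remove free CpG, apparently by precipitation, even in clear saline at pH 7. HPLC cannot tell you why material is missing, and negatively charged aluminum phosphate should bind little. Your adjuvant-free wells also contain LDAO, so comparing against them could skew binding either way. Evidence is limited and results vary among labs, so test your own system.

1. Total the final LDAO from all stocks, including the planned antigen.
2. Prepare aluminum-free CpG in replicate with no LDAO, the antigen carryover level and 0.05%, at every intended pH. Match the screen's mixing, hold and spin.
3. Quantify the supernatants with CpG standards and matched blanks. Divide each concentration by that of the wells containing neither detergent nor aluminum. This recovery is the deciding measurement. If it is low, omit buffer ingredients one at a time to confirm the cause.
4. Add adjuvant only where recovery is complete within replicate error. Calculate bound fraction as 1 − (supernatant concentration/matched control concentration). Rank lots or fit isotherms only with those data.
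5. Measure each lot's zeta potential without CpG. Substantial uptake by a negative surface deserves suspicion, although some real adsorption is possible.

If LDAO is responsible, reduce it as far as antigen solubility allows. CpG alone may stay dissolved at 0.004%, but mixtures with antigen can lose it even at 0.001%. Alternatively, adsorb 0.3 mg/mL CpG to 0.75 mg/mL aluminum hydroxide in about 2 mM phosphate before adding antigen, which appears protective. Keep phosphate low, because 200 mM turns that surface negative too. Either way, recheck recovery in the complete formulation and during storage.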